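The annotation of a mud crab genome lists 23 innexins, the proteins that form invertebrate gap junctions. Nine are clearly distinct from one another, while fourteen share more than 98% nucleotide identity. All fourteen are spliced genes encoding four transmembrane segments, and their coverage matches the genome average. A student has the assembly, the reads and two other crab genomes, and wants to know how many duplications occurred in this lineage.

**1. Do these observations establish fourteen crab paralogs?**

No. One innexin carried by a large DNA virus, integrated fourteen times, could look the same. Viral genes can have introns and conserved features, and real insertions have normal coverage. How often this happens is unknown, so the student must inspect the surrounding DNA.

**2. How can the student identify what was repeated?**

She should search the loci against virus and repeat libraries and align their flanks. If neighboring genes also match, she should gather BLASTN hits and extend a consensus until both ends appear, aiming for three supporting loci throughout. She should then seek viral polymerase, capsid and envelope genes with protein and profile searches.

**3. Suppose a 200 kb viral consensus matches 2,800 kb without overlaps. What follows?**

There are about 2,800/200 = 14 elements, predicting about 28 element-host junctions. If each of the fourteen genes maps inside one, they are reported as virus-borne and contribute no host duplications. The remaining nine are assessed for allelism and duplication once both other crabs have been screened too.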